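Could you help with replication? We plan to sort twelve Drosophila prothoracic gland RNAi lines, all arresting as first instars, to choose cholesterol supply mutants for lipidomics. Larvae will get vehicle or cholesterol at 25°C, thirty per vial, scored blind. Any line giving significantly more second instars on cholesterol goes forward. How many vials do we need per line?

Before counting vials, notice that you would be certifying a full recovery from its first milestone. Early milestones can be passed while harder demands still go unmet, so they flatter a treatment. In Arabidopsis repair mutants, chromosomes can look whole in the first meiotic division and fragment in the second, probably because cohesion had held the pieces together.

Your early milestone is the first molt. Cholesterol can carry most larvae with a broadly weakened ecdysone pathway to L2, probably by feeding the enzyme activity that remains. More vials would only make you surer of sending the wrong lines to lipidomics.

Beating vehicle at L2 doesn't locate the defect, so spend those vials on 7-dehydrocholesterol, ecdysone and any late intermediates available. Record the furthest stage reached, and compare each day 5 L3 fraction with that on ecdysone. A sharp jump between compounds marks the last limiting step, while a gradual rise suggests general weakness. Set replication from the vial-to-vial variation in a pilot's L3 fractions, and forward only lines that complete essentially normal development on cholesterol.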